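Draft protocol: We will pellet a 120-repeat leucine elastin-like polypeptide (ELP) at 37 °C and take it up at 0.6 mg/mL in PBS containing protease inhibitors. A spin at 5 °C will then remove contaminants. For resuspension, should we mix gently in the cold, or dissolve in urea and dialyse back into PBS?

Comments: Degradation during mixing is the natural worry, but your inhibitors address it.

Keeping only a supernatant loses product if some of that product stays insoluble. This can happen with leucine ELPs of about 20 repeats, which may remain aggregated well below their assembly temperature and leave with the contaminants. Results differ among labs, so check recovery if you ever switch to such a short chain.

Yours has 120 repeats. Leucine chains of 80–160 repeats redissolve in cold PBS at this concentration, so urea and dialysis would only add work. Take the first option:

1. Drain the warm pellet and place it on ice.
2. Add ice-cold PBS with inhibitors to give 0.6 mg/mL.
3. Mix gently until dissolved.
4. Spin at 5 °C and keep the supernatant.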